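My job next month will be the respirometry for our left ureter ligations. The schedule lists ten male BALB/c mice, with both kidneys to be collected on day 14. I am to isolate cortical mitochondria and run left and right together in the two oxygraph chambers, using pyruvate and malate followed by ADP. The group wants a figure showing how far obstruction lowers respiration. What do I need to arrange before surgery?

I need more mice, because nothing on this schedule gives me a normal kidney. By day 14, mitochondria from the right cortex will be impaired too, at roughly half the sham rate for ADP-stimulated respiration on succinate. Left minus right is really (left − sham) − (right − sham), so I would subtract away whatever they both lose.

Could I just show that the right side does well on pyruvate and malate? No, because it looks normal on those substrates despite the defect. Protein yield and steady membrane potential would reassure me just as wrongly. I need runs on succinate plus rotenone too.

Each panel should therefore show sham, right and obstructed left kidneys. I'll calculate both differences from sham with confidence intervals. The right kidney can be a reference only in panels where its interval rules out a change big enough to matter.

I'll book sham operations on the same dates, collect their left kidneys on day 14, and use those as the baseline for the figure.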